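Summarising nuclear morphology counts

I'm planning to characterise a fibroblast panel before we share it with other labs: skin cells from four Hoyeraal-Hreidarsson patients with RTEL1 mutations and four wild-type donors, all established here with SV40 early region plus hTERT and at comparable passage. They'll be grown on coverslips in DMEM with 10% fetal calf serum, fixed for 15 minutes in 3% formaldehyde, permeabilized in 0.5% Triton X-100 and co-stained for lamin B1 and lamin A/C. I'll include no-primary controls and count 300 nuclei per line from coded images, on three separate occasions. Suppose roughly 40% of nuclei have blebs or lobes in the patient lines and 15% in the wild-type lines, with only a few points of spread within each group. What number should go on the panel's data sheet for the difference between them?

Your count responds to the outline of the nuclear lamina, so anything that produces a bleb or lobe contributes, whether or not it involves RTEL1. The obvious alternative source is immortalisation. SV40 large T disables p53 and Rb, permitting abnormal divisions and polyploidy, and may well account for some of the 15% in your wild-type lines.

However, all eight lines were established in the same place by the same method and are at comparable passage. If patient status made no difference, both groups should sit near the same background, with any accidents of immortalisation appearing as scatter between lines. To explain your result, those accidents would have to add about 25 points to all four patient lines and spare all four controls. With only a few points of spread within each group, that is unlikely. RTEL1 deficiency could interact with immortalisation, but that would still be a real property of the lines you are distributing.

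Fixation and staining could also distort or hide an outline, but your conditions are routine and shared, and the images are coded. Staining both lamins helps because blebs often lack lamin B1 while retaining lamin A/C. I see no reason for processing to create a gap of this size.

I would put a difference of about 25 percentage points on the data sheet, written as approximately 40% of nuclei with blebs or lobes in patient lines versus 15% in wild-type lines, or about 2.7-fold. Include each line's value, the passage range and the scoring definition, and base any interval on four donors per group. Describe it as a difference between SV40/hTERT-immortalised patient and wild-type fibroblasts. Attributing it specifically to RTEL1 would take a rescue experiment, but the panel description does not need one.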